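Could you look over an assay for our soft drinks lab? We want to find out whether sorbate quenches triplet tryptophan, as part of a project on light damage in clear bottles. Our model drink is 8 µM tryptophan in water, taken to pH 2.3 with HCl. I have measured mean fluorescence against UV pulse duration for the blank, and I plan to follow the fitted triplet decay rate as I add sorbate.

Put 40 mM HEPES in every sample, including a fresh blank, and then titrate to pH 2.3. With HCl alone, fluorescence climbs during approximately 0.5–10 µs and obscures the triplet, apparently because light shifts protonation and recovery is slow. An additive that altered proton exchange could therefore seem to alter the triplet. HEPES evidently hastens recovery even at this unconventional pH. Your mixture needs its own check, so vary HEPES from 0 to 40 mM at top irradiance, with and without sorbate. Compare decay rates only once extra buffer no longer reshapes the curves.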